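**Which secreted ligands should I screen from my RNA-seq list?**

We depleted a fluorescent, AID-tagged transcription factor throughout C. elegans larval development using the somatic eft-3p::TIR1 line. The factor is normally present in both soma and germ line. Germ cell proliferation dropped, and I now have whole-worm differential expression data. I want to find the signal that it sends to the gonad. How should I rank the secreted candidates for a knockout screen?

**Best answer:** Data like yours arise from protein loss wherever TIR1 is active, and with eft-3p that can include germ cells. There may therefore be no signal to find. Labs disagree about this effect, so check before ranking anything.

Measure germ cell fluorescence under your sequencing conditions. The fraction remaining is (test − background)/(reference − background), using tagged worms without TIR1 as reference and untagged worms as background. Then compare germline-only depletion (sun-1p) with intestinal (ges-1p) or sheath (lim-7p) depletion. Screen ligands once somatic depletion reduces proliferation with germline protein preserved, starting with that tissue's genes.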